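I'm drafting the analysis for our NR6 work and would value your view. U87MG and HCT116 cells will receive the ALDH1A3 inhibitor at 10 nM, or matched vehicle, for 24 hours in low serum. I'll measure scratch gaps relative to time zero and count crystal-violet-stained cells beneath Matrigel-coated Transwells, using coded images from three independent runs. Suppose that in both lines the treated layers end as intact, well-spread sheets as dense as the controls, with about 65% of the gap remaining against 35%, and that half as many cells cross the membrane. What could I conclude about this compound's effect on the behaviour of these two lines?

I picture a cell at the scratch edge, newly short of serum and exposed to the compound for a day. It could fail to fill the gap because it crawls slowly, or because it is dying, detaching or no longer dividing. To nearly halve closure, though, toxicity or arrest would have to leave a noticeably thinner or rounded-up layer. These cells end up attached, well spread and as dense as the controls, and low serum already limits division over 24 hours. I don't think a difference in cell number explains the result.

Next I follow a cell in the Transwell. It has been detached and replated, and must settle, get through Matrigel and squeeze through a pore. It could be more vulnerable there than in a sheet, but half the cells would have to be lost selectively, and the healthy monolayers give me no reason to expect that. Slower movement alone would be enough. Closure falls from 65% to 35%, or to about 0.54 of control, which is close to the 0.5 for crossing. The two assays aren't on identical scales, but I see no need to invoke a separate defect in matrix degradation.

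I also wonder what the compound binds once inside. Neither readout tells me whether 10 nM appreciably inhibits ALDH1A3 in these cells. That limits the claim about mechanism, while leaving the behavioural observation intact.

I would conclude that NR6 at 10 nM reduces migration and Matrigel invasion in both U87MG and HCT116, each by roughly half over 24 hours in low serum, without evident cell loss to account for it. I would describe it as an anti-migratory and anti-invasive effect in vitro. Attributing it to ALDH1A3 would take evidence of inhibition at this dose and a knockout comparison, and claiming an effect on invasion beyond motility would take uncoated inserts alongside.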